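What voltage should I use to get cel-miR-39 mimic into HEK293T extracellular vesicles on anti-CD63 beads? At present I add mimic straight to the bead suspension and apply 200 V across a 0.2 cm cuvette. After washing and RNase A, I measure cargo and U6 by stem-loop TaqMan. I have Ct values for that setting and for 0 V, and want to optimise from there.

Deal with adsorption before tuning voltage. The beads themselves hold enough mimic, even after RNase and rinsing, to flatten a voltage comparison. Pretreat your EV-beads with poly(A) carrier RNA (25 µg/mL, 5 minutes, room temperature), and add cel-miR-39 afterwards. Your 0 V cargo Ct should rise relative to U6. If it does, compare 0, 200 and 600 V, all blocked alike. Expect 600 V, or 3 kV/cm, to load best, but keep pulses brief and check buffer for arcing. Support comes from just one setup, so let your own series decide.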